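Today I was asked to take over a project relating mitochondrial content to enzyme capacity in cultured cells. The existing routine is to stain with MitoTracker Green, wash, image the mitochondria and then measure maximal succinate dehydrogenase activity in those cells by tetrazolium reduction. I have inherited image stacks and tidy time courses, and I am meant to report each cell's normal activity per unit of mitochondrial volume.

A quick division would probably pass off inhibited activity as normal. MitoTracker Green can leave this enzyme slower after thorough washing, even when an artificial carrier bypasses the respiratory chain. I cannot assume how much, since evidence across doses and cell types is lacking, so I will assay stained and unstained sister cultures together.

For the cell-by-cell values, I will start again with matrix-targeted GFP, make sure it preserves the unlabelled rate, and divide activity by mitochondrial volume fraction. GFP makes that fraction larger than MitoTracker does, so I won't pool my measurements with the inherited ones.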